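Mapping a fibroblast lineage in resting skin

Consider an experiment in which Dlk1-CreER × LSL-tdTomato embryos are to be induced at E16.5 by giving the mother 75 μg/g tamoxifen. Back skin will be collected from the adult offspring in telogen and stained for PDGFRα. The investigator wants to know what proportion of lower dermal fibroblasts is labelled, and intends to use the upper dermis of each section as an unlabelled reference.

Most people would count the expected layer and compare it with its neighbour, and here that is right. The approach fails with Lrig1-CreER efficiently induced at E16.5, whose adult label extends into sheath, reticular dermis and fat layer, so that never-induced mice must supply the negative control. This experiment uses Dlk1-CreER, however, and at this dose and timing its label stays in the lower dermis of adult telogen skin. Keep the upper dermal reference, and for each mouse divide lower dermal tdTomato+ PDGFRα+ cells by all lower dermal PDGFRα+ cells.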